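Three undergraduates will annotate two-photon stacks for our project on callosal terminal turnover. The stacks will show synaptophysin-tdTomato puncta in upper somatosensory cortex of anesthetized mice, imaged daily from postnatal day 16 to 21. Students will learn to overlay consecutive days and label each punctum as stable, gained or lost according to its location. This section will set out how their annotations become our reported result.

Test the annotation rule on 30-minute movies from days 16 and 21 before training begins. Puncta of either size class can move, and some split or merge, so students could agree perfectly while recording false gains and losses.

After correcting registration and detection faults, we will annotate each movie's endpoints and check the labels against the intervening frames. Daily labeling will proceed only if false turnover is negligible and remains so over several hours. Failing that, students will track individuals in movies and count puncta per fixed volume daily, and we will report net density change.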